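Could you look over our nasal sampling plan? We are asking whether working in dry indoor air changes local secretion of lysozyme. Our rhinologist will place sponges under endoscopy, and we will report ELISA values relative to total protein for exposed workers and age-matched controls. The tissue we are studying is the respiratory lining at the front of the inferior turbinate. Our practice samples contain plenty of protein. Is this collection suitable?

Most people would start with a sponge laid on the tissue, and here that is right.

Sponges become doubtful when the goal is Bowman's gland secretion from olfactory mucosa. That tissue lies in patches deep in the cleft, where even a well-placed sponge probably gathers mainly respiratory mucus, and a small head-down saline lavage is the better default. You are studying the front of the inferior turbinate. It is directly accessible, and respiratory mucus is exactly what you want.

Go ahead as follows.

1. Place the same type and size of sponge against that surface in everyone.
2. Leave it for a fixed time, such as ten minutes, and note any bleeding, since blood adds protein.
3. Spin out the fluid, freeze it promptly and store it at −80°C.
4. Establish the ELISA range with serial dilutions, and check recovery of a known amount of lysozyme from your sponge material.
5. Divide lysozyme concentration by total protein concentration, and compare the groups.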